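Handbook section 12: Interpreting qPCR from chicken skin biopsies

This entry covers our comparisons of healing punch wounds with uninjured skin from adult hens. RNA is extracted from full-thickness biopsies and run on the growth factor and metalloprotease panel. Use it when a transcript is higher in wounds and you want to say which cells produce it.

Most people first credit fibroblasts. However, bird erythrocytes are nucleated, and in newts such cells carry these transcripts and accumulate in regenerating tissue. Other labs' results are mixed, so check in hens.

1. Assay blood beside both tissues, because extra blood alone could raise the signal.
2. If it is positive, test purified erythrocytes to exclude leukocytes, with no-reverse-transcriptase controls for genomic DNA.
3. Localize transcripts by in situ hybridization, identifying vessels and erythrocytes, because nuclear stains also label red cells.
4. Meanwhile, report whole-tissue enrichment, since erythrocytes and resident cells both remain candidates.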